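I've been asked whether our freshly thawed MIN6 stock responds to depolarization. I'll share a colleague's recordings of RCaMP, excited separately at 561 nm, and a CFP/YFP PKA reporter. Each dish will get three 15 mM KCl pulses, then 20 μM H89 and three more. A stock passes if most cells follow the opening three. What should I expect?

Bleed-through is the obvious worry, but CFP and YFP are barely excited at 561 nm. More interesting is that a drug may take the signal out of the sensor's reach, making active cells look idle. Under H89, RCaMP can flatten while spikes continue, probably because it binds Ca²⁺ too weakly. Deciding whether those later pulses evoke spikes would take YC-Nano50 in parallel cells without the PKA reporter.

My verdict, however, rests on pulses delivered before the drug arrives. Whatever RCaMP misses afterwards cannot change it.

If the stock is healthy, I expect three clear red peaks in most cells, perhaps followed by a flat stretch. I'll score the first three pulses from RCaMP as usual, with no extra dishes.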